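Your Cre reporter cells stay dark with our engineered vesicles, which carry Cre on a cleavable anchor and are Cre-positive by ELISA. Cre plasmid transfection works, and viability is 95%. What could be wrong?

My best bet is that the vesicles are taken up but Cre never escapes the endosome. Without a fusogen, functional delivery is usually very poor. If you have none, cotransfect the producers with VSV-G at about 10% of total DNA. Include a VSV-G plus unanchored Cre control, since VSV-G vesicles can package some Cre on their own.

Next, Cre may still be tethered, because ELISA detects cleaved and uncleaved protein alike. Western blot the vesicles and look for free Cre at about 38 kDa, plus any tags. If you see only the fusion, check the cleavage sequence. If the linker is an NS3 protease cassette and you produce with its inhibitor, make a batch without the drug, since washing and warming isolated vesicles is unlikely to restart cleavage.

Third, Cre may be outside the vesicles, or too scarce. Treat with proteinase K with and without Triton. Luminal Cre should disappear only with detergent. If little is protected, check that Cre sits on the anchor's cytosolic side and isn't being released before budding.

Run the blot first, then compare fresh preps with and without VSV-G at 1,000 to 100,000 particles per cell, reading by flow at 48 to 72 hours. If cells stay dark, transfect the fusion construct into the reporters to check that this version of Cre is active, and try another anchor if it is. Once you get signal, nuclease treat the prep and include a noncleavable control, as carried-over plasmid can mimic delivery.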